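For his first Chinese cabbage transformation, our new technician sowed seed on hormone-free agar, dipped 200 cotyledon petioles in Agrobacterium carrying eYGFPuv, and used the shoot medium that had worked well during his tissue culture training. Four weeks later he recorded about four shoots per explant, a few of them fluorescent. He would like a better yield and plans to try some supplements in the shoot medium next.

These counts come from tissue regenerating after a bacterial challenge, which alone can cut shoot numbers by about half. His plan overlooks the chance to prepare the seedlings beforehand.

He should sow his next sterilised seed on medium containing 50 µM tenoxicam and keep all subsequent media free of it. This immune dampener can deliver upwards of a third more shoots when given at germination. In the co-cultivation or shoot medium, it would be wasted.

His training recipe also needs checking, because infected petioles can require more NAA. He should compare the present concentration with several higher ones on dipped explants, keeping cytokinin steady.

He can then use a two-second dip at an OD600 of 0.2, three days of darkness at 23 °C, and shoot induction at 25 °C with silver nitrate and an antibiotic against the bacteria. Screening at 365 nm makes kanamycin and hygromycin unnecessary.

The benefit is not widely confirmed, so he should include solvent-grown seedlings, ideally with three sets of 50 explants per treatment, and compare total and fluorescent shoots at 25–30 days.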